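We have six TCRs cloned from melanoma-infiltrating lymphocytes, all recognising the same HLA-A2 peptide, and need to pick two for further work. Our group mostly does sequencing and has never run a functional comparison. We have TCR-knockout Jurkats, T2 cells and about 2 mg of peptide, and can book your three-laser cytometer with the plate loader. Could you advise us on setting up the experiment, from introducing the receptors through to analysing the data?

I would rank them by CD69 induction across a peptide titration, for which you have ample peptide.

1. Clone each receptor into one lentiviral backbone as beta, 2A, alpha, with mouse constant regions and a fluorescent marker. Add CD8 alpha and beta to the Jurkats if absent, since many receptors need it.
2. Transduce to below 30% positive, then sort for matched surface TCR. Restored CD3 staining confirms assembly.
3. Dissolve the peptide at 10 mM in DMSO and freeze aliquots. Pulse T2 cells serum-free for 90 minutes at 37°C, in tenfold steps from 10 µM to 1 pM, then wash.
4. Mix 50,000 of each cell type in 200 µl in round-bottom plates, in duplicate, for about 4 hours. CD69 plateaus, so overnight culture can let weaker receptors catch up. The best time varies, so pilot 2, 4, 6 and 20 hours and pick one when the strongest line is above background but still rising. Include unpulsed T2, irrelevant peptide, untransduced Jurkats and an anti-CD3 positive control for each line, all stopped together.
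5. Stain for CD69, CD3, viability and CD19 to help exclude T2 cells, bringing single-stain controls. Collect 5,000 live Jurkats per well, gating on the marker because activation lowers CD3.
6. Fit four-parameter curves to the percentage CD69-positive and median fluorescence, comparing EC50 and maximum across three independent runs.

Choose two with low EC50 and clean backgrounds that also recognise an HLA-A2-positive, antigen-positive melanoma line, since pulsed T2 cells flatter weak receptors. If you lack lentiviral facilities, mRNA electroporation works, with testing the next day.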